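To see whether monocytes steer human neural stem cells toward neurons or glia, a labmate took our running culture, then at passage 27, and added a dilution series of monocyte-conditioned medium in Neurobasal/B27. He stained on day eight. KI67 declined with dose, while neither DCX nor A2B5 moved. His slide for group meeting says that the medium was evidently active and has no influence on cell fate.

Neural stem cells can slow their division under conditions that prevent a differentiation response from showing. His KI67 curve therefore does not validate the other stains. Neurobasal/B27 may obscure both markers, and 27 passages may have erased the glial response.

He should repeat the series below passage 10, comparing KnockOut DMEM/F-12 plus 2% B27 against Neurobasal/B27, with one conditioned batch, matched unconditioned controls and a positive control for differentiation. Meanwhile, the slide should restrict the finding to his medium and passage and say that masking is possible.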